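## Long frozen storage lowers the ApoF recovered with LDL

In human plasma stored at −80°C, apolipoprotein F (ApoF) gradually disappears from the LDL peak on gel filtration, and a new ApoF peak of about 96 kDa appears. Assaying only LDL fractions therefore underestimates LDL-bound ApoF. Bench experience is that about a fifth is gone by six months, and very little remains in long-stored plasma. Comparing long-archived with fresh plasma is not like-for-like, however, when donors and anticoagulant also differ.

For archived plasma, your best bet is to add the LDL and 96 kDa peaks together. The new peak is likely ApoF that has dissociated from LDL, because the 470 kDa HDL-associated pool appears stable. Summing is workable, but is not shown to recover pre-storage values.

## Measure and sum the peaks

Measure plasma lipids first, then pass the thawed plasma through a 0.45 µm filter. Filtering spares ApoF but removes up to half the triglyceride.

Separate 250–500 µL by gel filtration, collecting 1 mL fractions. Locate LDL by cholesterol and the 96 kDa region with size standards. Assay ApoF by ELISA from before LDL until past albumin, setting peak boundaries at the valleys. Within each peak, add up concentration times fraction volume.

**Estimated LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF.**

Divide by the plasma volume loaded to get a concentration. For ApoF per particle, divide instead by apoB in the whole LDL peak, with both in moles. All three peaks together should contain about 90% or more of the ApoF loaded, though good recovery does not establish where the new peak came from.

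## How far this holds

This experience comes from one laboratory using tandem Superose 6 columns and human plasma held at −80°C. Check before relying on it in other species or at other temperatures. The LDL peak alone remains right for fresh plasma or plasma frozen for up to two months. The profile also survives several freeze-thaw cycles, so a quick freeze-thaw test will falsely reassure you about long storage.

If your samples are older than two months, run one of the oldest beside fresh plasma in the same anticoagulant, avoiding hypertriglyceridemic samples, whose LDL may carry no detectable ApoF. A 96 kDa peak in only the stored sample supports summing, while its absence suggests the LDL peak suffices, provided that peak still holds clearly measurable ApoF.

## What to do by default

Use fresh or briefly frozen plasma when you can. For archived plasma, match storage time and anticoagulant between groups, sum the LDL and 96 kDa peaks, and report the result as an estimate.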